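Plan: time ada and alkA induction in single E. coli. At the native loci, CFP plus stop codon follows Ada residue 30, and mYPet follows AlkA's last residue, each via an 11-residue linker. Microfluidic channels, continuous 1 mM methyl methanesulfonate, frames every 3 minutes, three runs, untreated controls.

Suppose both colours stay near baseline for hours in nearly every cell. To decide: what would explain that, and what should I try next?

The stop codon after Ada residue 30 and CFP is the key detail. Ada has 354 residues, and this construct removes the methyl-accepting Cys38, the DNA-binding region and the whole C-terminal domain. Because it is at the native locus, there is no intact copy, so the strain is effectively an ada null.

A tag on full-length Ada might only shift the timing, but this truncation abolishes the response. Methylated Ada activates both ada and alkA, so both colours should stay near baseline even though the AlkA fusion is full length. Ordinary stochastic delay would leave some cells waiting while many others switched on. Longer imaging or more methyl methanesulfonate will not restore induction.

Next, rebuild with native ada-alkB intact and an ada promoter-CFP reporter at a neutral chromosomal site. Alternatively, fuse CFP after Ada's last residue, preserving alkB translation, and compare methyl methanesulfonate tolerance with wild type. As a quick confirmation, supply low-copy ada under its own promoter to the current strain, which should restore induction of both colours.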